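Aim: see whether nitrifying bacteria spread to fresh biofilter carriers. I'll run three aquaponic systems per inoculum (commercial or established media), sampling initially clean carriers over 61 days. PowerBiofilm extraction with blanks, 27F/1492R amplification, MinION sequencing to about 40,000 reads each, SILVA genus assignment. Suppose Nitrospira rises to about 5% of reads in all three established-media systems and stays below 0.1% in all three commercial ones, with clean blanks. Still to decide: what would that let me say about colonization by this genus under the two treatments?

Start with the carrier itself, which brings a film of tank water and loose debris into the extraction tube along with its biofilm. Established media will shed Nitrospira, so some reads could come from passengers or dead cells. That matters most early on, when the plastic holds almost nothing else. To explain a rise to 5% over weeks, carryover would have to keep gaining on a growing biofilm in all three systems, which is much less likely than attachment and growth. A gentle, consistent rinse and keeping the new carriers distinguishable from the seed media are enough here.

The beads, lysis reagents and primers also select which organisms you see. Nitrospira forms tight microcolonies, and incomplete lysis or uneven amplification could shift its apparent share. But PowerBiofilm is designed to disrupt that matrix, and the established-media samples show that your workflow recovers the genus. A different lineage in the commercial systems would have to be recovered over fifty times less efficiently to produce this gap, which is implausible. Nanopore errors are similarly unlikely to hide so distinctive a genus in full-length reads, and the clean blanks argue against reagents supplying it.

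Finally, library normalization discards information about total biomass. You have about 2,000 reads against fewer than 40, a clear difference in proportion. The commercial carriers would need roughly fifty times more total bacterial 16S to hold equal amounts of Nitrospira, which is unlikely in similarly fed systems.

You could therefore say that Nitrospira colonized fresh carriers and became a substantial community member in all three established-media systems, while remaining rare or undetected with this commercial inoculum through day 61. That would not establish complete absence or poorer nitrification in the commercial systems, where another nitrite oxidizer such as Nitrobacter may do the work. Your ammonia, nitrite and nitrate measurements would address that separate question.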